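A yeast geneticist would naturally assume that an actin reporter carried by every group cancels out. Yet Lifeact-GFP can partly correct the shape of a polarity mutant, probably by altering actin dynamics. Treated and untreated cells then both start partly rescued, and a supplement's benefit may be hidden.

The stain SiR-actin can likewise make living HeLa cells bleb, probably by stabilising their filaments, and adding verapamil to improve labelling can worsen the damage. In both cases the label acts on working machinery, and its effect depends on what else the cell is given.

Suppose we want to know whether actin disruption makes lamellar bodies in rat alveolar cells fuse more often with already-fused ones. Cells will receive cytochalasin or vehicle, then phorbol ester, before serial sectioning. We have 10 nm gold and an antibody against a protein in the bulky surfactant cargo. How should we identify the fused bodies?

The convenient choice, antibody in the stimulation medium, would again put a label on something at work. Cargo would be the bound target, as actin was above, and cytochalasin the second insult, as verapamil was. An effect of the pair could be credited to the drug.

The likely direction comes from endothelial Weibel-Palade bodies. There, actin disruption alone leaves fused granules open for minutes without increasing cumulative fusion. Adding antibody against their cargo, von Willebrand factor, raises it from about a tenth of events to half, probably because retained cargo stalls clathrin-mediated retrieval. For surfactant this is only a suspicion.

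Unlike a live actin reporter, this label can wait. Stimulate without it, fix, and apply antibody and gold without permeabilising, confirming that exposed cargo still stains. Score the fraction of fused bodies touching another. Before adopting live labelling, run drug and vehicle each with and without it, and take the drug's own effect from the antibody-free pair.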